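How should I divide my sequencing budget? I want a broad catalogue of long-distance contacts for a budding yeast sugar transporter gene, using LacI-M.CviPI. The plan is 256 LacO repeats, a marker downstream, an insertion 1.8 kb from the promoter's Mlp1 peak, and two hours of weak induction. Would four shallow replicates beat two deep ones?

**Best answer:** Both options assume that the contacts get recorded, yet your probe sits almost on an attachment point. A closely tethered probe probably explores little space, and sequencing cannot recover encounters that never happened. Here the Mlp1 peak marks where the nuclear pore holds the chromatin. Four replicates could agree nicely on a catalogue that lacks most partners.

Arrays within about 3 kb of such a site detect several-fold to over tenfold fewer distant contacts than arrays 6–9 kb away, so spend on the strain first. Choose an insertion about 7–9 kb from the nearest Mlp1 peak on either side, a working range rather than a proven optimum. Then start with two replicates, each with an enzyme-only control, and report the distance to the peak beside your count.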